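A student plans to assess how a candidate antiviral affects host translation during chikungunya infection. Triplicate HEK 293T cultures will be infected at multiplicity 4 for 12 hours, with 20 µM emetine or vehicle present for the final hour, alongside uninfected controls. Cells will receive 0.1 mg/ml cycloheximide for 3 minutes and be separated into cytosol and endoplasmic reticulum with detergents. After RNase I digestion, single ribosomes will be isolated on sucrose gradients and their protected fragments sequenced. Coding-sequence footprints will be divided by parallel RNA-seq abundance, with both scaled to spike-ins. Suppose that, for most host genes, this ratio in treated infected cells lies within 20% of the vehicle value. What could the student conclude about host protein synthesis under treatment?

I'll follow a ribosome on a host message through that last hour. In the vehicle culture, it moves at a few codons per second, finishes a typical protein in a minute or two, and is replaced by another. Cycloheximide then stops it, so its footprint records synthesis that was under way moments earlier.

In the treated culture, emetine enters, binds the small subunit and blocks translocation. At 20 µM, far above the concentration needed to inhibit translation, I expect my ribosome to stop within minutes. It stays on the message, because emetine stabilises polysomes, and sits there for most of the hour making essentially nothing. Cycloheximide changes little. After fractionation and RNase I digestion, it still sediments as a single ribosome and protects a fragment that gets counted like any other.

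Could stalled ribosomes be too small a share to matter? Infection alone might stall some, but that background is shared with the vehicle culture. Emetine arrests nearly all of them. Some extra loading near start codons and some clearance of stalled ribosomes may reshape the profiles, yet the total across a coding sequence could easily stay within 20%. Footprint density only tracks output when elongation speeds are comparable, and here one speed is close to zero. Spike-ins correct for recovery and scaling, but cannot reveal movement.

So the student could conclude only that ribosome occupancy on most host messages is roughly preserved. It would be wrong to say that the drug spares host translation, since whatever synthesis survived the infection is almost certainly shut down. To measure that, I would pulse with labelled methionine or a clickable analogue during the last 10 to 15 minutes, before any cycloheximide, in infected and uninfected cultures with and without emetine, using a gel to separate host from viral products. I expect incorporation to fall by roughly 90% or more despite the unchanged footprints.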